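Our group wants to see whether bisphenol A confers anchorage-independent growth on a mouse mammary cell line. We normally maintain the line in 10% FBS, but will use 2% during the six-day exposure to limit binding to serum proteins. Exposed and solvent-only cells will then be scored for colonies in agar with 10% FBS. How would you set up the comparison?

Run your solvent control twice, in 2% and in 10% FBS, with identical harvests and equal viable cell inputs. Serum in the agar may not undo the preculture. Low serum seems, on anecdotal grounds, to mask the agar growth of human LS174T cells, though that can't be assumed for yours. If it does, an existing ability could look newly conferred.

Matching control counts justify your original comparison. If the 2% control is weaker, keep both, also expose cells in 10%, and conclude a gain only if they surpass the 10% control.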